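A competition assay is meant to show how well the enzyme Cas9 cuts its target amid other DNA. That DNA can occupy enzyme the target needs, and cutting falls. Its mass is a poor guide to the loss: sheared genomic DNA can inhibit far more than the same mass of plasmid, for unresolved reasons.

In developing fly wings, an overproduced, permanently active receptor can lower a signal that it raises in cultured cells. It probably takes a partner protein away from the native receptor already generating that signal. In both cases, a low reading may reflect a rival's hold on something shared.

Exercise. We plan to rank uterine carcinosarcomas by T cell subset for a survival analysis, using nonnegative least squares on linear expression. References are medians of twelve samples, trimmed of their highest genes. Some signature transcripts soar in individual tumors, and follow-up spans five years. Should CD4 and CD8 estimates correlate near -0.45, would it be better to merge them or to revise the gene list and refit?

Solution. Two similar claimants depend on one supply. The T cell signal corresponds to the enzyme or partner protein, and the two references are the rivals. Because errors are squared, a single enormous transcript can decide which gets the larger share. One subset reads high and the other low, so patients could be ranked by a stray gene. Merging would hide this, but would sacrifice any survival association specific to one subset.

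This contest is arithmetic, so adding more material cannot relieve it. Revise the list, because genes that are extreme in tumors can be moderate in the references and survive trimming. Collect the highest remaining signature gene from each tumor, delete that whole set from all tumors and references, and fit again. Continue until r exceeds -0.3, a working cutoff that does not prove accuracy. Report the deleted genes and both correlations, and compare with subset staining. Merge only if the anticorrelation persists or the distinguishing markers run out.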